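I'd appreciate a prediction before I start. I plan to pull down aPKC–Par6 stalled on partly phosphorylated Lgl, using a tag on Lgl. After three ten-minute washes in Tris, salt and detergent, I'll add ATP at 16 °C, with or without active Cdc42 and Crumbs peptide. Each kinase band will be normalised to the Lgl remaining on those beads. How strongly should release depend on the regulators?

Uneven bead recovery is what most people would fret about, but normalising to Lgl takes care of it.

I am more interested in the half hour that a reaction intermediate spends in changes of fresh buffer. Any treatment that removes unwanted material can also remove weakly attached parts of the thing you want. Ribosome researchers meet this when they split ribosomes by withdrawing magnesium: some genuine ribosomal proteins fall off too, and look as though they never belonged.

Your equivalent is the ADP that aPKC holds after transferring a phosphate. It probably washes away while all three proteins stay together, so your blot would give no warning. In this particular complex, the regulators appear to act by helping ADP leave. If the washes have already done that, ATP walks straight in. Expect ATP alone to release most of the kinase in a few minutes, leaving the regulators little to add. You could easily dismiss them, or go hunting for a lost cellular partner.

Restore the nucleotide first. Move the beads into 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂, and preincubate half with 10 µM ADP. Extend the loading until ATP-only release reaches its minimum, and don't rinse afterwards. Then add 100 µM ATP. The loaded half should release little kinase unless you also supply the regulators.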